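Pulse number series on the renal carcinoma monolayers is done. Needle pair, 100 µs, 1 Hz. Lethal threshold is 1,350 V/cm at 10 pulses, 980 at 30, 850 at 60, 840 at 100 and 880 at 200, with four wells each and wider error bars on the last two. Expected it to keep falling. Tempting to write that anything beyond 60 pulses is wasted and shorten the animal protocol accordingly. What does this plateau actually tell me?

It shows diminishing returns beyond about 60 pulses in this monolayer assay, but I wouldn't shorten the animal protocol on that basis. Thresholds normally level off because weak fields barely porate cells however often you pulse. With four wells and wider errors, 850, 840 and 880 are probably indistinguishable.

The extra scatter could also mean that bubbles, electrode fouling or voltage droop are hiding a further fall. Long 100 µs trains can coat a thin cathode with gas that distorts the field. This varies between setups, so watch yours through 200 pulses, and compare voltage and current at the first and last. If gas builds up, repeat 60, 100 and 200 with a wider cathode, say 1.2 mm, remodelling the field and measuring at the thin anode. Failing that, clear bubbles between blocks of 20, though pauses can themselves alter killing. If delivery is steady and bubble-free and the threshold still levels off, believe the plateau.

Tissue differs in conductivity, heating and perfusion, so keep your current count until a pilot comparing it with 60 shows equivalent ablation.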